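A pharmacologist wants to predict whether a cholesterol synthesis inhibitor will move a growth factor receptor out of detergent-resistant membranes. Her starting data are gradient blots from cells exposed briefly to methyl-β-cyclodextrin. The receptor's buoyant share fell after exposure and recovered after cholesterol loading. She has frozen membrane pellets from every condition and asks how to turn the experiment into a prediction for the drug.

Write buoyant share as B = f(C, P, S), for cholesterol, phosphatidylcholine and sphingolipids. Her prediction requires the effect of lowering C alone. Cyclodextrin can lower P and S even with bulk C unchanged, and raising C might compensate. Different losses can therefore produce identical blots, including the rescue.

She must consequently measure all three per milligram of protein in every pellet, calculating loss as 1 − treated/vehicle. Extraction patterns vary between laboratories, so her own values decide. Selective cholesterol loss, restored to baseline by add-back, supports predicting displacement. Otherwise, she must first lower cholesterol independently.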